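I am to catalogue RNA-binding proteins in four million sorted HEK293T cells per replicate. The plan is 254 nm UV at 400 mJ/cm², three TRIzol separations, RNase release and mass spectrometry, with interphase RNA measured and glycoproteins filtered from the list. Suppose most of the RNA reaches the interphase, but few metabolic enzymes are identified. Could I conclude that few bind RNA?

Glycoproteins drifting into the interphase are the obvious worry, but the filter deals with those.

What bothers me more is that I would certify the capture with one molecule and draw conclusions about another. A long carrier can be collected through a few attachments, while each of its passengers needs an attachment of its own. If attachment is rare, the carrier comes through well and most passengers are washed away.

That is probably what UV does to transcripts and their proteins. With so few cells, real binders could fall below detection despite excellent RNA recovery. My list would run short, and I could not call the missing enzymes non-binders.

For discovery from this little material I should use mild formaldehyde, which recovers much more protein than UV. I'll fix with 0.1% in PBS for 10 minutes at room temperature and quench with 125 mM glycine for 5 minutes. First I'll blot equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations, looking for RNase-dependent hnRNP C and no histone H3 or actin. Since formaldehyde can also catch indirect partners, I'll use UV afterwards to test any interesting enzyme for direct contact.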